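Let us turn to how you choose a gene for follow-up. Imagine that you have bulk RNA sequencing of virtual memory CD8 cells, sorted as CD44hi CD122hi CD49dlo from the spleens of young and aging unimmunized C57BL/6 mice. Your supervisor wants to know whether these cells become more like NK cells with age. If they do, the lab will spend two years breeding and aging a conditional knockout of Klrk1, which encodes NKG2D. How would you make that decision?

First ask which cells supplied the RNA. That sort also collects Ly49+ regulatory CD8 T cells, which are most abundant in middle age and turn up NK receptor genes, including Klrk1, as they get older. You could see a convincing increase even if virtual memory cells never changed their expression. More replicates would only describe the mixture more precisely.

So before you breed anything, sort again. Add the Ly49 antibody 14B11 in its own color, and set the cutoff between naive CD8 cells and positively stained NK cells. At every age, collect the Ly49− and Ly49+ parts of your old gate into separate tubes, recording their proportions for each mouse. Confirm in a fixed sample that Helios is enriched in the Ly49+ part, remembering that it is not purely regulatory.

Now measure Klrk1 in both tubes. An increase within the Ly49− cells is what would justify your virtual memory project. Laboratories do not all agree about these populations, so let that measurement tell you whether the concern applies to your animals.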